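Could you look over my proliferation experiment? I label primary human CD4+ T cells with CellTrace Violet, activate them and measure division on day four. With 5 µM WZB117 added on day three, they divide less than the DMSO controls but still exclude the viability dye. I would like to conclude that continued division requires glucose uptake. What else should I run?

Survival does not establish selectivity. WZB117 can depress these cells' respiration from 1 µM, whereas stopping glycolysis takes about 100 µM. Findings vary between labs, so measure both yourself.

Titrate 1–100 µM against vehicle in glucose-free flux medium containing glutamine. Follow oxygen consumption for 25 minutes, when no decline can be due to blocked glucose entry. Then add 1 g/L glucose and measure acidification. Keep only doses that strongly suppress that rise while sparing respiration and viability. There may well be none, in which case test division by removing and restoring glucose.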